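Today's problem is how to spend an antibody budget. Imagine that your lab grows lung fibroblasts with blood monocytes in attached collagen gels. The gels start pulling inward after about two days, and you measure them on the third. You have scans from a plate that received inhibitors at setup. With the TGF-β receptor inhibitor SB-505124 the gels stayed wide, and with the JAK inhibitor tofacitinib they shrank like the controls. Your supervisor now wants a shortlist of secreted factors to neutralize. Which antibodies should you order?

You will be tempted to cross off every cytokine that signals through JAKs. Before you do, give tofacitinib to gels that have spent their first day without it. In this kind of culture, a dose at setup can leave contraction intact while the same dose at 24 hours prevents most of it. TGF-β receptor blockade tends to behave the other way around, so one schedule cannot judge both pathways.

Here is the plate you need. Cast drug-free 250 µL gels in 48-well plates, with about 200,000 fibroblasts and one million monocytes apiece. After an hour at 37°C, add 750 µL of medium and leave them attached. Call that time zero.

For each donor, set up vehicle, early and delayed triplicates. Add fibroblast-only gels, which should stay wide, and co-cultures given 5 µM SB-505124 at time zero to show inhibition.

The early group immediately gets 10 µL of 100 µM tofacitinib, about 1 µM once you count the gel. The delayed group gets that dose at 24 hours, after you check that vehicle gels have not started shrinking. Whichever groups are not being dosed get vehicle. Pipette into the existing medium, because it holds the very factors you are hunting.

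Scan daily. At 72 hours, subtract final area from uncontracted area, divide by uncontracted area and multiply by 100. Compare paired donor means, with delayed versus vehicle as your main test. Believe a negative only if parallel gels show suppressed phospho-STAT3.

Could you simply dose every day? That may fail too. We don't know whether the drug fades, the cells adapt or early exposure changes the monocytes. An extra group dosed at both times helps you tell fading from an exposure effect.

The evidence for 24 hours is narrow, so try neighboring times if needed. If delayed dosing blocks contraction, those cytokines belong on your order.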